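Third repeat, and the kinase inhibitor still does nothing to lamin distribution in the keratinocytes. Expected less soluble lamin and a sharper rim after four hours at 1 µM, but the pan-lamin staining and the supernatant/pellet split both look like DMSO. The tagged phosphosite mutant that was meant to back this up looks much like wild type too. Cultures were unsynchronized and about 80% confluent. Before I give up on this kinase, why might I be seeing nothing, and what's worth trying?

Most likely there is very little soluble lamin to lose. In interphase cells most is already in the lamina, and at 80% confluence few keratinocytes are in mitosis, so even a real effect could vanish in a bulk measurement. Pan-lamin staining dilutes it further, because the mobile pool is mainly lamin A/C. Try cells at 40 to 50% confluence, use an A/C antibody, load five to ten times more supernatant, and measure nucleoplasmic to rim intensity per cell.

Next, the drug may not be hitting its target. Check this first, as it's the quickest way to separate the explanations. Blot a known substrate, plus your lamin site by phosphoantibody or Phos-tag, after 0.1, 1 and 10 µM, with phosphatase inhibitors in the lysis buffer. If the known substrate doesn't respond, try fresh stock or another inhibitor. If only that substrate responds, extend to 16 to 24 hours, watching for cell cycle arrest.

The kinase may also act only during mitosis or after a stimulus. Activate it, or synchronize and follow lamina disassembly and reassembly, with and without drug.

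An alanine mutant would resemble wild type if the site is rarely phosphorylated, so try a phosphomimetic and combine neighbouring sites. If your tagged lamin is B-type, its farnesyl anchor might hold even a poorly assembling phosphomimetic at the rim, so also compare mutant and wild type with the CaaX cysteine changed to serine in both. If the kinase is active, demonstrably inhibited, and lamin phosphorylation still doesn't move, I'd confirm with a knockdown and move on.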